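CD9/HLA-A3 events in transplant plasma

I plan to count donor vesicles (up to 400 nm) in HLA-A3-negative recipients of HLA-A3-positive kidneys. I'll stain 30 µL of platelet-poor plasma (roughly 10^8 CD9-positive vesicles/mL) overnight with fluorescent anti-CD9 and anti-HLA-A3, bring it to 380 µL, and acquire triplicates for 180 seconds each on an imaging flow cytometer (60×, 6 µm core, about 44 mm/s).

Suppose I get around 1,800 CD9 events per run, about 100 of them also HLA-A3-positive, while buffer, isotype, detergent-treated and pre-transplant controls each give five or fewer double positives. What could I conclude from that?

Your controls put background at no more than about 5% of the double positives, and detergent sensitivity supports their being membrane vesicles. Could separate particles passing together mimic double staining? At ten CD9 events per second and 44 mm/s, these vesicles average roughly 4 mm apart, while merging in an image requires a separation of a few micrometres or less. Even with equally abundant HLA-A3-only particles, you would expect only a couple of chance overlaps per run.

Each run samples about 0.22 µL of roughly 13-fold diluted plasma. You can conclude that you are detecting donor-derived CD9/HLA-A3 vesicles, making up about 5% of CD9 events, or roughly 5 × 10^6 per mL of plasma.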